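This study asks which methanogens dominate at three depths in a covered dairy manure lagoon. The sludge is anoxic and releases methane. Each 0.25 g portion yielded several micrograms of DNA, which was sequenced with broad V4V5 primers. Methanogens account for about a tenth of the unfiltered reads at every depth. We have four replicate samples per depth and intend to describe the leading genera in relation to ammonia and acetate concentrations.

The origin of methanogen reads becomes doubtful when samples contain so little DNA that traces introduced during handling can compete with it. Methanogens do occur in extraction blanks, and contaminant lists drawn from bacterial surveys overlook them. In such samples, a claim of residence needs sequenced controls that detect archaea, however well the chemistry fits.

Our extractions yielded micrograms of DNA, and the taxa of interest are abundant before any filtering. Trace background cannot plausibly supply a tenth of these libraries. We will therefore treat the dominant methanogens as members of the lagoon community and proceed with the standard analysis.

We will trim primers, resolve sequence variants, remove chimeras and assign taxonomy. Each genus will be expressed as its read count divided by the sample total. For each depth, we will report the mean and range across replicates and plot these against ammonia and acetate. Routine blanks will serve as ordinary quality checks, with no separate investigation of sources. Our conclusions will concern the abundant genera only.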